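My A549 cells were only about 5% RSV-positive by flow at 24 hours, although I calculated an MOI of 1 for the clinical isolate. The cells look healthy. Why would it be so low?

Most likely, your effective MOI on A549 was well below 1. An MOI of 1 should infect about 63% of cells, whereas 5% corresponds to about 0.05, so you have a roughly twentyfold gap. These are the causes I'd consider, in order:

- The titre doesn't transfer between cells. Clinical isolates often infect A549 less efficiently than the HEp-2 or Vero cells used for titration. Titrate by focus assay on A549 and use that figure. A titre in genome copies would overestimate the dose much further.
- The stock has lost infectivity. RSV tolerates refreezing and slow thawing badly, and some clinical isolates lose most of their titre after a day in the fridge. Use a fresh aliquot, thawed quickly at 37°C and held only briefly at about 20°C, and snap-freeze future stocks with sucrose.
- You looked too early. Clinical isolates often express antigen more slowly than A2, leaving infected cells below your gate. Try 36 to 48 hours, remembering that this includes some spread.
- The stain is missing cells. Trypsin can reduce surface staining, and some monoclonals, particularly against G, miss certain strains. Fix, permeabilise and stain for N, or use a polyclonal.

One plate should separate these. Infect A549 and your titration line with threefold dilutions of a fresh aliquot, include mock wells and A2 if available, and read at 24 and 48 hours. If only A549 is low, it's the cell line. If both lines are low while A2 works, suspect the stock, provided a second antibody agrees. Add a neutralising antibody after adsorption in a few wells, since a rise by 48 hours despite it points to slow expression.

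For the repeat, use 70 to 80% confluent cells and adsorb for two hours in a minimal volume of serum-free medium, rocking every 15 minutes. If the stock is too weak to raise the dose, spin the inoculated plate at about 700 g for 45 minutes. If more virus barely helps, suspect defective particles and regrow from an early passage at an MOI of 0.01.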